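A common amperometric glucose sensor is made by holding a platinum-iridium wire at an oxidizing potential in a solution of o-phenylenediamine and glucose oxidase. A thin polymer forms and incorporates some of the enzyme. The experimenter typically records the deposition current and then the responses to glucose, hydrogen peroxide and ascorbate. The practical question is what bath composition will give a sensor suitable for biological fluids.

A film can seal completely while holding almost no active enzyme. A few millimolar monomer suffices for a barrier, but good loading may need far more, and dilution can reduce glucose sensitivity by tens of times. Neither ascorbate blocking nor the bath's enzyme-to-monomer ratio reveals this loss. Precipitating polymer may carry enzyme with it in concentrated baths, although that explanation is unproven.

Begin with 300 mM monomer and deposit for 15 minutes at +0.7 V versus saturated calomel. To economize, lower the enzyme from 5 to 1 mg/mL before altering the monomer.

Calibrate several electrodes per recipe and fit J = Jmax/(1 + KM/[glucose]). A low Jmax suggests poor loading. Confirm this by dividing the glucose slope by the peroxide slope, which should give roughly 2%. Then select the recipe with the smallest ascorbate-to-glucose current ratio at 1 mM each.

The minimum adequate monomer concentration is unknown, and results are not consistent across laboratories. Any dilution should therefore be made in steps and tested for glucose response beside undiluted controls.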